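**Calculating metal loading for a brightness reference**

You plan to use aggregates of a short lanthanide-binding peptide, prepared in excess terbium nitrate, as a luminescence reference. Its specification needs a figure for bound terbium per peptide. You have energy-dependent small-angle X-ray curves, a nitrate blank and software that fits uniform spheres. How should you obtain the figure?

**Watch for:** With one peptide in excess terbium chloride, uniform-sphere fits inflate loading roughly tenfold. Blank subtraction doesn't prevent this.

**Action:** Fit water, a peptide–terbium phase and a peptide-free salt phase. Count only the peptide phase's metal.

**Check:** The approach isn't established for nitrate, so divide one preparation. Obtain the uniform-sphere ratio from half. Pellet and briefly wash the rest, measuring terbium by optical emission spectroscopy and peptide by ultraviolet absorbance.

**Decision:** Agreement makes uniform spheres adequate. A far higher fitted ratio suggests overcounting, so specify the peptide-phase value.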